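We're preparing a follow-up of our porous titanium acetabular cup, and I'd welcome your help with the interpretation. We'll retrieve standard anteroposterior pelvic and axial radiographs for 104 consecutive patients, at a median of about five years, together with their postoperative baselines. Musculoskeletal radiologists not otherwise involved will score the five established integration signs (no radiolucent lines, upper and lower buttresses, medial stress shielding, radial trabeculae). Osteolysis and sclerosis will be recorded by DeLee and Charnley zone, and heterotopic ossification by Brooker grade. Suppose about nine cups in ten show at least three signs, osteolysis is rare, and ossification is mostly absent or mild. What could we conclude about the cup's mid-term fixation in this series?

Let's ask what the films actually register. They show mineral distribution around the shell, so we are seeing how bone has adapted to load, with ingrowth itself hidden inside the metal. Could an unfixed cup look the same? The shell can conceal a thin gap, and existing sclerosis can resemble a buttress, but we have two views and postoperative baselines. After five years, a loose cup would usually show lucent lines or migration, and would rarely develop three integration signs. Small osteolytic lesions could be missed without overturning that picture.

Then there is judgement by eye. Readers may disagree over radial trabeculae or subtle stress shielding, moving some cups between two signs and three. But we have independent specialists using established criteria, and it would take widespread overcalling to turn poor fixation into nine in ten. That is unlikely.

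So we can conclude that this series shows good mid-term radiographic fixation, with about 90% meeting the usual criterion for osseointegration and little visible osteolysis. Cups with fewer signs aren't necessarily loose, and we should check them for migration and report any revisions or missing films. The mild ossification is reassuring but separate from fixation. Superiority over other cups and long-term survival remain outside what this series shows.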